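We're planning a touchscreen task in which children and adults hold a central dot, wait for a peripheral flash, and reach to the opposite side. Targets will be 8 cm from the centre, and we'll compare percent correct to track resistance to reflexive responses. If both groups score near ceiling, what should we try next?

Your participants can postpone acting until a brief internal conflict is over. A transient influence leaves little trace in responses made after it fades, so an overall average can mix that influence with patience and occasional inattention. Matching scores might then hide a real age difference in the flash's pull.

In urgent eye-movement tasks, that pull can peak around 100 ms after the cue. The evidence varies among labs, and hands need not share the timing, so treat this as a possibility to test.

I would make the dot's disappearance the instruction to move, with the flash following unpredictably. Start with gaps of 0–350 ms and pilot a deadline suited to reaching. Record initial movement direction, keep the guesses, and plot accuracy against time from flash to movement onset. Look for a fall below chance. If it is there, compare its depth and the return to 75% correct, and estimate lapses only after each group's curve flattens.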